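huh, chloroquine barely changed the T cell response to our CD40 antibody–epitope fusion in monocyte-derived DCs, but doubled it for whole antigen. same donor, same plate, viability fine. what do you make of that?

My best bet is that the two antigens are limited by different steps. Assuming this is a CD8 readout, chloroquine probably rescues whole antigen from rapid lysosomal destruction, leaving more for cross-presentation. CD40 antibodies tend to deliver cargo to early endosomes, which are already only mildly degradative, so your fusion has less to gain. A short epitope may also need much less processing than an intact protein.

Before believing that, I'd check that the fusion response had room to rise. If it was already near the assay's ceiling, you'd see exactly this pattern. The other possibility is that free or clipped peptide in the preparation is loading surface HLA directly, bypassing uptake altogether. Even intact fusion may do this if it ends at the epitope's last residue, since that end needs no cutting to fit the groove.

One plate should separate these. Titrate both antigens over three or four logs at matched molar epitope concentrations, with and without your current chloroquine dose. Include a minimal peptide titration to define the ceiling and reveal drug effects unrelated to processing. Also offer the fusion and peptide to lightly fixed, thoroughly quenched DCs. Wash before adding T cells, since chloroquine can dampen their response.

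If chloroquine helps at lower fusion doses, you were saturated and should work near the half-maximal dose. If fixed DCs present the fusion, repurify it by size exclusion and pulse in serum-free medium to limit clipping. If that signal persists and the fusion ends at the epitope, add native downstream sequence and retest. Start with 13–16 residues, as very short tails may be poorly processed. If fixed cells present only peptide, and the fusion curves overlap while the whole antigen curve shifts, the processing difference is probably real. I'd then repeat it in two more donors and put the same epitope on an isotype control antibody, to separate CD40 routing from the effect of the cargo.

Chloroquine insensitivity alone won't tell you whether the epitope passes through the cytosol. For that, try a brief proteasome inhibitor treatment alongside the peptide control. If these are CD4 cells, I'd instead suspect that lysosomal proteases destroy this epitope in the whole antigen, while the fusion loads recycling class II in early endosomes.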